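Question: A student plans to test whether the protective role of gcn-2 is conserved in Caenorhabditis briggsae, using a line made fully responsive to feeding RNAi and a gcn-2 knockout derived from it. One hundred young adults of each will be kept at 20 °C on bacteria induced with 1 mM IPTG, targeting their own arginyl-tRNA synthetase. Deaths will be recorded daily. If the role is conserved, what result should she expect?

Model answer: The experiment measures sensitivity using a near-maximal attack on a function needed for life. Sensitive and resistant animals separate only over a limited range of injury. Too little harms neither, while too much kills both, probably because it exceeds anything their defences can offset.

The injury here is synthetase knockdown, and 1 mM IPTG is a dose intended to maximize it. In C. elegans, that treatment can shorten life by about two fifths with or without gcn-2. She should therefore suspect that both curves will fall early and together even if the role is conserved, inviting a mistaken claim that the species differ. This is not certain, since RNAi strength in her line may be different.

To reveal extra sensitivity, she needs to calibrate a partial knockdown. She should pilot 0.1, 0.25 and 1 mM IPTG, initially matching plates to cultures, and look for roughly a 15–20% loss of parental lifespan relative to identically induced empty vector. At that dose, a conserved role should appear as a larger fractional loss in the knockout.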